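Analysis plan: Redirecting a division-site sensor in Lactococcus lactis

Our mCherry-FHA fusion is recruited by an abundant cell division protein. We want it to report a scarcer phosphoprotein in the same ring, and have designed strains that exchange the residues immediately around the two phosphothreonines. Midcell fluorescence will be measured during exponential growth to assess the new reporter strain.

The original target keeps its abundance and its remaining surfaces after the exchange, so it may still recruit the sensor while the recipient gains nothing. We will therefore confirm both proteins' phosphorylation and assign midcell signal using an alanine substitution at each threonine.

We will model both whole phosphoproteins with the sensor, then mutate target-specific contacts outside the motif on the substrate, the sensor, and both, checking phosphorylation, sensor levels, and aggregation. If domains with different peptide preferences all follow the original target, we will provisionally suspect that it supplies most accessible phosphothreonine.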